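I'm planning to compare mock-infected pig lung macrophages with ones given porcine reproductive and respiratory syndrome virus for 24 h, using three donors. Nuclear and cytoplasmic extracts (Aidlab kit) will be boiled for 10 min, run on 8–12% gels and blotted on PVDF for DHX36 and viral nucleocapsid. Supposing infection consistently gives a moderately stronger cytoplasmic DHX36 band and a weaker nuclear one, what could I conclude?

The useful feature of that result would be that the two fractions move in opposite directions. A simple rise in DHX36 expression could strengthen the cytoplasmic band, but it wouldn't by itself weaken the nuclear one.

Unequal loading could produce the pattern in one experiment. To explain yours, however, you would have to overload the infected cytoplasm and underload the infected nuclei for every donor, which is unlikely if you load matched protein amounts. Ordinary carryover between fractions is also a poor explanation, because similar mixing in mock and infected samples would tend to shrink a real difference.

The version of that concern worth checking is leakage caused by infection itself. PRRSV eventually kills macrophages, and damaged nuclei could release soluble protein during extraction. A moderate shift would require an appreciable share of the nuclei to leak, which I wouldn't expect in a largely intact culture, although it is possible at 24 hours with a high inoculum. Check viability at harvest and reprobe for tubulin, lamin B1 and a more readily extracted nuclear protein such as HDAC1, alongside a total-protein stain. Nucleocapsid confirms infection but cannot report fraction purity, since it normally enters the nucleus and nucleolus as well as occupying the cytoplasm.

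With those markers distributed similarly in both conditions, you could conclude that infection shifts the distribution of DHX36 towards the cytoplasm at 24 hours, consistent with partial relocalisation, and that is the likeliest reading. Report the normalised cytoplasmic-to-nuclear ratio against each donor's own mock. The blots wouldn't distinguish increased export from reduced import or compartment-specific turnover, nor would they show that nucleocapsid binds DHX36 or causes the shift. Co-staining intact cells would tell you whether it occurs specifically in the infected ones.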